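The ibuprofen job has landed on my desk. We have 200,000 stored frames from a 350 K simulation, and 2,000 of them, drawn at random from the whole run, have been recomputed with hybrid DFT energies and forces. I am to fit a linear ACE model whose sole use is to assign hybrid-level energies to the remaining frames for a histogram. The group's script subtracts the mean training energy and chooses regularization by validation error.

Does subtracting the mean matter here? It causes trouble when a body-ordered model is taken beyond its data, through a driven torsion, a stretched bond or hotter dynamics. The centered model treats free atoms as being as stable as the molecule, and an unsampled barrier can become a drop. For such work I would fix the one-body terms to isolated-atom energies.

But my training frames are a random draw from the very collection I will score, and the model will never move an atom. This is interpolation, so centering is reasonable and may even be slightly more accurate. Held-out error measures what we actually need.

I will keep the script as it is. I will set aside blocks of labeled frames for validation and testing, so that close neighbors in time do not flatter the errors. Then I will subtract the training mean, fit energies and forces, and choose the regularization on the validation blocks. If the test error is small compared with the histogram's width, I will predict the remaining frames, add the mean back and plot them.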